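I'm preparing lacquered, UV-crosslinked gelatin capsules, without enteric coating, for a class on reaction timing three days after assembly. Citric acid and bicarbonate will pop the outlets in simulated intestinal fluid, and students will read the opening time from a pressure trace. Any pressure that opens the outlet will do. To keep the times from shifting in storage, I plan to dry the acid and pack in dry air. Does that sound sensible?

Yes. Drying the acid causes trouble when non-enteric capsules must burst forcefully, because more than half the pressure is lost. Your class only needs them to open on schedule, and drying both acid and air preserves that schedule for three days.

Give the acid three nights under vacuum at 55 °C and a week of desiccation. Fill the capsules and close their foil pouches at 15–19% relative humidity. Keep them at room temperature, with no desiccant to embrittle the shells. Proceed as planned, without extra coatings.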